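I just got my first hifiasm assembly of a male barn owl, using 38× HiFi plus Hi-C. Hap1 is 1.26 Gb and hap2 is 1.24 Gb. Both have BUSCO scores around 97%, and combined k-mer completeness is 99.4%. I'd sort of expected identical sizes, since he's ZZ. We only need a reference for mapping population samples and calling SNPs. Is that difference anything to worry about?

No, that's nothing to worry about. A 20 Mb difference is about 1.6%, which is normal for hifiasm haplotypes. Being ZZ removes the large Z versus W difference, but homologous chromosomes still differ in repeat content, and satellites and microchromosomes rarely assemble or partition equally. Your sizes, BUSCO scores and k-mer completeness all indicate a good assembly.

Take whichever haplotype is more contiguous, or hap1 if they're similar, and use it alone. Mapping to both would give most reads two equally good placements and ruin the mapping qualities. Screen it with NCBI FCS, scaffold with your Hi-C using YaHS, and look over the contact map for misjoins. Add the mitochondrial genome, which MitoHiFi can usually recover, so those reads don't land on nuclear copies. You don't need to polish.

Before calling SNPs, identify the Z by alignment to chicken or another chromosome-level bird assembly. Your reference has no W, so W reads from females can mismap to the Z and create false heterozygous calls. Sex your samples from Z versus autosome depth, analyse the Z separately, and treat females as haploid outside the pseudoautosomal region. With the usual filters for repeats and extreme depth, you'll be ready to go.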